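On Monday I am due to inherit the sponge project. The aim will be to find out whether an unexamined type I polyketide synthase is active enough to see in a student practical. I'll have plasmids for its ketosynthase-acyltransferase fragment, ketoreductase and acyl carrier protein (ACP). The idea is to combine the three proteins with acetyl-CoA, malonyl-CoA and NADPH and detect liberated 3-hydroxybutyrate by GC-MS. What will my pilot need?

I need a fourth plasmid, for *E. coli* ACP. Using only matching parts feels natural, but fragments of the duck synthase ApPKS load their own carrier without making detectable product, and do make product on the bacterial one. I can't assume that of a sponge. Still, if it applies, I would abandon a usable enzyme.

So I'll run the carriers side by side, each at 100 µM counted as protein with its phosphopantetheine arm, with controls lacking ketosynthase. I also want mass spectra confirming that the carriers load and the ketosynthase picks up acetyl. Failing that, my first attempt will be extra active acyltransferase, or carrier preloaded using acyl-CoA and Sfp transferase.

What if both tubes are blank? I'll check reduction of each acetoacetyl-ACP, then distrust the ketosynthase fragment and express the uncut synthase.

If only bacterial ACP works, the class can use it once a ketosynthase cysteine-to-alanine active-site mutant comes out blank, excluding host contaminants. If sponge ACP works, that is what the students will get.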